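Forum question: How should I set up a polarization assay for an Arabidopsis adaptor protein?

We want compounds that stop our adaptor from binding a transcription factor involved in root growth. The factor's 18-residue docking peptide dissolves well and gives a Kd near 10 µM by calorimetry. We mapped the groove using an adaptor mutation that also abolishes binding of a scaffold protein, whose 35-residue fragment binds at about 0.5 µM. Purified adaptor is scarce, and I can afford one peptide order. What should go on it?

Best answer: Polarization reports only how much of the dye-carrying molecule is bound, so any ligand of your groove can report on whether that groove is blocked. Put the dye on the scaffold fragment, and order the transcription factor peptide unlabeled.

At 1 µM adaptor, only about a tenth of your docking peptide would be bound, leaving little signal to lose. Adding protein would drain your stock and make inhibitors look weaker. A dye can also make a soluble peptide insoluble, even when attached far from the motif. That does not happen with every peptide or dye, so it has to be checked.

1. List all partners that may use the groove. Your mutation already points to the scaffold. Shared key residues or interchangeable motifs would strengthen the case, even if overall similarity is low.

2. Label the tightest binder likely to stay soluble, keeping the boundaries known to bind. Here that is the 35-residue fragment. A labeled docking peptide is an optional extra.

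3. Confirm that the tracer dissolves, then titrate adaptor to measure its Kd. Use a construct without segments that cover the groove.

4. Set total protein to P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound, about 0.5. If the Kd remains 0.5 µM, 0.1 µM tracer needs 0.55 µM adaptor.

5. Titrate unlabeled docking peptide to about twenty times its expected inhibition constant, roughly 200 µM. Require a sigmoidal fall toward free-tracer polarization, which validates the tracer and supplies your positive control. Fit the full competitive equilibrium, since the IC50 overstates the inhibition constant.

6. Check affinities without labels, but take working concentrations from your polarization curve and revalidate them in plates with DMSO.

7. Confirm hits by pull-down with the transcription factor. Competition does not prove identical contacts, so hits may block both partners, and compounds selective for the factor may be missed.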